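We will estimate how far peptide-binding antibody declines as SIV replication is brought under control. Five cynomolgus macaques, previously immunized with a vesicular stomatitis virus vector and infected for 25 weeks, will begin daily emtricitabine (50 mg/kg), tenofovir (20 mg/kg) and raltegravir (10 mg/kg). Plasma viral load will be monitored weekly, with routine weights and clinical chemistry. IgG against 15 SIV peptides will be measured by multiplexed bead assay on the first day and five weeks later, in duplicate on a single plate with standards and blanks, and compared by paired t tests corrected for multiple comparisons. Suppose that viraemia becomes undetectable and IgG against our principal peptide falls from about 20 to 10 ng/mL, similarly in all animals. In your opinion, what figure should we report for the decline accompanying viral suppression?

The bead assay measures circulating peptide-binding IgG, whose level reflects the balance between secretion and clearance. Suppressing SIV removes much of the antigen that sustains short-lived antibody-secreting cells, while long-lived plasma cells continue secreting. With an IgG half-life of roughly one to three weeks in macaques, a halving over five weeks is plausible. Running paired samples on one plate also removes between-plate variation.

Could the drugs themselves be suppressing antibody production? They would have to cut output by at least half within weeks to explain this fall. Emtricitabine, tenofovir and raltegravir target viral reverse transcriptase or integrase and are not general immunosuppressants, and effective therapy usually improves B-cell function. Serious toxicity would also be likely to show in the weights or clinical chemistry. There is no good reason to discount the estimate.

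Report a decline of about 50%, from 20 to 10 ng/mL over five weeks, accompanying viral suppression. Give the five paired values, a 95% confidence interval and the corrected P value alongside it.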